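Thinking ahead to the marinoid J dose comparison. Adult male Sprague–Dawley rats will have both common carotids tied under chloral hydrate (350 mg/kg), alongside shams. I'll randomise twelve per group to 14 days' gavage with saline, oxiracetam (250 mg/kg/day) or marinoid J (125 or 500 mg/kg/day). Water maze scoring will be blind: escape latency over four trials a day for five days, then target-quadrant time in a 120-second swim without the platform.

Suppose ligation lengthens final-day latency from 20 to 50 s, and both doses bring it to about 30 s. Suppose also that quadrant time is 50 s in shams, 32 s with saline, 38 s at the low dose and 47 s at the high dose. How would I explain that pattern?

Escape latency is path length divided by swimming speed, and it falls with any efficient search, including circling at the right distance from the wall. Quadrant time measures where the rat chooses to search, with chance at 30 of the 120 seconds.

Could surgery or marinoid J simply be changing speed? That could shift latencies, but a faster rat with no memory of the location would still spend about a quarter of its time in the target quadrant. Speed cannot reasonably turn 32 s into 47 s, and the two measures agree on both the injury and the benefit.

Provided the differences hold up against between-rat variation, I would read this as a dose-related improvement in spatial memory. Saline rats search at about chance, the low dose recovers roughly a third of the 18 s deficit, and the high dose recovers roughly five-sixths. The tied latencies are compatible with that: partial memory plus a good search routine can find the platform quickly, while persistent searching in the right place better separates the doses.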